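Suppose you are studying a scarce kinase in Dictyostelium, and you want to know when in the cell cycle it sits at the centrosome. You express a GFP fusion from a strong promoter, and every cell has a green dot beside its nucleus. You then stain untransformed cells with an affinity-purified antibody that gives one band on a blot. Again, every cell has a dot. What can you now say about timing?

You can say very little, because each method has its own way of making a visitor look like a resident. Excess fusion can occupy the centrosome when the native kinase would not. The antibody may also bind a permanent coiled-coil protein of similar size, hidden within that single band. This second explanation is unproven, so test it on null or depleted cells if you can. But notice that both errors give the same picture, so agreement validates neither method.

To get the timing, insert mNeonGreen at the end of the endogenous coding sequence, omit the stop codon, and give the fusion no added promoter. Confirm by genomic PCR, and check that growth, development and mitotic duration match the parent. What if it is dim? Use two copies of mNeonGreen, because raising expression brings your problem straight back.

Now coexpress red tubulin and collect spinning-disk stacks every 15 seconds. Score arrival and departure against interphase microtubule breakdown. Wherever you see nothing, write "not detectable," since faint pools escape notice and tags can alter targeting.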